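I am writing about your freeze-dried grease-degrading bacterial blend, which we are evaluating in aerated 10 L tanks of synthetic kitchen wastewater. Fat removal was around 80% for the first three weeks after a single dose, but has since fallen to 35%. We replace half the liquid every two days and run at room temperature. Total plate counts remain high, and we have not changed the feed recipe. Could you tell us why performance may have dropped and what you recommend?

The likeliest cause is that the dosed strains have been displaced by organisms that grow better on your feed but remove less fat. Your exchanges wash out suspended cells that double less often than every two days, and total counts would not reveal the switch.

We recommend redosing at the original rate, then weekly, and adding plastic biofilm carriers at about 20 to 30% of tank volume to retain the degraders.

Three other causes are worth checking:

- Accumulated biomass may be exhausting the oxygen. Measure it a few hours after feeding and keep it above 2 mg/L.
- The pH may have fallen or nutrients become limiting. Hold pH at 7 to 8 with bicarbonate, and supplement if COD:N:P falls short of about 100:5:1.
- Grease deposited early on may be sloughing off, having inflated the initial removal figures. Include wall deposits and scum in your measurements.

Check oxygen and pH first. Then run three aerated 1 L portions of tank liquid with equal fat: one untreated, one redosed, and one given buffer and nutrients. Extract each whole vessel after 48 to 72 hours. Improvement only with redosing points to strain loss, while improvement in all three suggests poor tank aeration.

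If fat is your main carbon source, residents that make no lipase may hold back even a fresh dose by consuming what its enzymes release. This does not happen in every community, so check by also dosing 1 L of fresh feed with equal fat and comparing it with the redosed portion.

If none of the tank portions improves, clean the tanks and restart with an unopened pack, keeping one tank undosed to measure the blend's contribution.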